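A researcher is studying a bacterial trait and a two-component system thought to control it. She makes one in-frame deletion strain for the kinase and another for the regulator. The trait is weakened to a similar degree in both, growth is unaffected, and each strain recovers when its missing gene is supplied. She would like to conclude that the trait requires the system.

None of her strains lacks the whole system, because each mutant keeps one protein without its partner.

**Question 1. Why does that leave her conclusion open?**

The remaining protein could be doing the damage. A kinase without its regulator may phosphorylate other regulators. A regulator without its kinase may accept phosphate from other donors and stay active. Both mutants could therefore be defective even though a cell with neither protein is normal. Complementation reunites the pair, so it would rescue in either case. In-frame construction and healthy growth cannot separate these explanations either.

**Question 2. What experiment should she do?**

Above all, she should delete both genes in one strain.

1. Make all deletions unmarked and in frame, with no functional domains left.
2. Complement each single with its missing gene and the double with both, at near-native expression.
3. Put the empty vector into the wild type and all three mutants.
4. Decide what size of defect would matter, and assay all strains together.
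5. Compare the double directly with the wild type and each single, using confidence intervals.

**Question 3. How should she interpret the outcome?**

A defective double that is rescued by both genes shows that normal levels of the trait need the system. If the interval against wild type excludes a meaningful defect, the system is dispensable here, whatever the singles show. A merely nonsignificant difference is insufficient, and a normal double still allows redundancy or a role in other conditions.

If only the singles are defective, she should return each gene alone to the double. A returning defect implicates that protein, and a phosphorylation-site mutant tests whether phosphotransfer is involved. She should also measure expression of the remaining partner and neighbouring genes to detect overexpression or construction artefacts. These checks matter because evidence for cross-talk as the cause of this pattern is thin.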